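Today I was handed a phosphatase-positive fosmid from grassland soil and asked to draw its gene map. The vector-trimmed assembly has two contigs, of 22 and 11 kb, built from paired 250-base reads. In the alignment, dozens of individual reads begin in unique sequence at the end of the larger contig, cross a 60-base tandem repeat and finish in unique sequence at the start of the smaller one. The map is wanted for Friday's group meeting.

I need to know whether these pieces belong together. They might not if the clone carried two inserts separated by two whole backbones, an arrangement that disappears during short-read assembly and vector trimming and can have an ordinary combined insert length. In that case, kilobases of vector would lie between the contigs. Here, single reads pass directly from one to the other across only a short repeat, so this is one insert with an assembly break. I will join the contigs using the read consensus and draw a single map.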